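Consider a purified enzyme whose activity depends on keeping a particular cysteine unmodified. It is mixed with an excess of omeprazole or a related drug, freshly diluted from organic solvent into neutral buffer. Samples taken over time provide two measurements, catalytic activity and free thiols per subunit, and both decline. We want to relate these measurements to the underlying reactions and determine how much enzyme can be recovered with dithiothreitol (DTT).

With drug concentration D nearly constant, active enzyme disappears according to dA/dt = −k₂DA. Hence A(t) = A₀exp(−kt), and plotting k against several values of D gives k₂ as the slope. Nothing in this expression identifies the bond formed.

That bond may depend on pH history. Acid-activated drug yields a reducible disulfide. Unactivated drug can yield a reduction-resistant adduct, probably because cysteine sulfur attacks benzimidazole carbon 2, often displacing the pyridine portion.

Let f be the fraction of inactive enzyme that reduction can revive. Adding DTT at activity A₁ quenches free drug, so D approaches zero and activity settles at

A₂ = A₁ + f(A₀ − A₁), giving f = (A₂ − A₁)/(A₀ − A₁).

The gastric model predicts f near one, but here it may be zero. Even then, the DTT sample ends up more active than a reaction that keeps decaying. Recovery must therefore be measured from A₁. The procedure follows from this.

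1. Control the drug's acid exposure, ideally comparing activated and unactivated portions at one final pH.

2. Add 5 mM DTT to separate samples near 75%, 50% and 20% activity, retain a DTT-free reaction, and calculate f. Failure even at the earliest addition argues against slowly accumulating damage.

3. Since cleavage regenerates thiols, count them before and after 15 minutes with DTT. After centrifuging, desalting and remeasuring protein, Ellman's assay in SDS gives n = ΔA412/(13,600 × molar monomer concentration) for a 1 cm path.

4. Infer a probable disulfide if n and activity rise, structural damage if only n rises, and a resistant adduct if neither does. Because n includes harmless sites, locate the critical cysteine by mutation.

5. Check folding and assembly by circular dichroism and size exclusion. Search tandem mass spectra of reduced protein for calculated benzimidazole-only and two-ring shifts.

The carbon-sulfur assignment rests on sparse evidence and may not extend to every protein. A buried disulfide could also give f = 0, so repeat the reduction under denaturing conditions and recount thiols.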